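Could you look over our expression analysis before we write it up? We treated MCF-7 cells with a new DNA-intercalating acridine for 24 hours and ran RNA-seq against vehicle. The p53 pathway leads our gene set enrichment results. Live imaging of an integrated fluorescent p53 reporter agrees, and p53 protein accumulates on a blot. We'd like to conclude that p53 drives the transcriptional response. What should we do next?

Repeat the sequencing and imaging in matched wild-type and p53-knockout cells. Intercalators that displace histones, including doxorubicin, can activate integrated reporters without p53, and at least one induces its target genes likewise, so your readouts could mislead together. Protein accumulation doesn't settle causation.

Include etoposide, which damages DNA without histone eviction and should activate only the wild-type reporter. Compare fold and absolute increases per cell. Abolished induction means p53 dependence, while persistent induction reveals an independent component and calls for measuring histone loss. Findings differ across labs, so check your cells before claiming either.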